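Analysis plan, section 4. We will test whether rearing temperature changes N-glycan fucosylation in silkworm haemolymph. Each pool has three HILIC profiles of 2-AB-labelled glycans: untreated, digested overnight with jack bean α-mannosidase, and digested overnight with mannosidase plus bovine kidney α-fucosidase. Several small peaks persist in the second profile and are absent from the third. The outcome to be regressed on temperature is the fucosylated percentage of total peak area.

Those peaks will stay out of the fucosylated sum until verified. Kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to uncap fucose-free, GlcNAc-terminated glycans for mannosidase to degrade. Counting every lost peak could therefore inflate our outcome.

Before fitting the model, we will digest a separate aliquot with β-N-acetylglucosaminidase, taking a shift as evidence of terminal GlcNAc. We will also measure each peak's mass, since fucose contributes 146.06 Da and GlcNAc 203.08 Da. Only peaks whose composition includes fucose will be added, using their untreated areas.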